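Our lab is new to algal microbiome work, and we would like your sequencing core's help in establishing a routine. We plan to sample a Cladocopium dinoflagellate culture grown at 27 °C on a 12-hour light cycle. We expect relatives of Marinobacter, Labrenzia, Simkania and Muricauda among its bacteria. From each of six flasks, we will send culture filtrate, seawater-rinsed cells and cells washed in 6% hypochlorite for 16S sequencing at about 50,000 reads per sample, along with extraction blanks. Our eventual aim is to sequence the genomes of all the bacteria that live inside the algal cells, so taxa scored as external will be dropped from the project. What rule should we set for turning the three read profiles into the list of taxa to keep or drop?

The obvious rule keeps taxa that persist after hypochlorite and drops those found mainly in filtrate or on rinsed cells. Its errors have unequal costs, since a false keep wastes some sequencing, whereas a false drop permanently defeats the aim of recovering every resident.

Reagent contamination is addressed by the blanks. Depth is probably adequate, because a taxon at 0.1% yields 50,000 × 0.001 = 50 reads, although plastid reads will reduce that. Surface DNA surviving the wash would cause only false keeps. Abundance in filtrate cannot justify exclusion, since one taxon can live both inside and outside.

The dangerous assumption is that hypochlorite spares everything inside this alga. At 6%, it could penetrate or rupture cells and destroy internal bacterial DNA. The surviving material could still give clean, reproducible profiles in all six flasks, and proportions would conceal the overall loss. Persistence of the Simkania relative, a likely intracellular organism, would be encouraging but would not establish protection of bacteria in other compartments. Absence after bleaching therefore cannot yet be read as an external location.

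The rule should be to rank taxa from these profiles and drop none as external on reads alone. Keep every bacterial taxon clearly above the blanks in either rinsed or bleached cells from any flask. Give first priority to those persisting after bleach in at least four of six flasks, a practical rather than biological threshold, and label the other cell-associated taxa unresolved. Set aside filtrate-only taxa provisionally.

Use rinsed, unbleached cells for the eventual metagenomes, so that genome recovery does not depend on the wash. Before finally dropping any cell-associated taxon, require specific fluorescence in situ hybridization with confocal sectioning, controlled for algal autofluorescence, to find it only outside the cells.

The Simkania relative is very likely to be retained. The locations of Marinobacter, Labrenzia and Muricauda are much less predictable, and any of them could occupy both compartments.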